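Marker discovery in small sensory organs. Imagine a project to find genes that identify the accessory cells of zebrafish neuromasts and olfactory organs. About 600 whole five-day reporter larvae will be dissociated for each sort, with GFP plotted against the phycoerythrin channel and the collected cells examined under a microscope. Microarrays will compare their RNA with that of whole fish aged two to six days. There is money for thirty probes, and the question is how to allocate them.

A hasty choice of the thirty highest ratios risks presenting digestive enzymes as sensory markers. In one reporter line profiled this way, pancreatic genes head the list despite careful gating and microscopy. Some real markers appear around positions 100 to 150, and some established ones lower still.

One suspicion is that pancreatic cells glow just enough, naturally or from the reporter, to be collected. Another is that the younger fish dilute the reference's pancreatic transcripts, flattering whatever is carried over into the sort.

Begin, therefore, by passing reporter larvae and their negative siblings through one gate. Quantify elastase 2 and a known accessory-cell marker by qPCR in the material from each sort, in whole five-day fish, and in the two-to-six-day mixture. When elastase looks enriched only beside the mixture, adopt the five-day reference. When it remains enriched beside five-day fish, consult the sibling sort. If that produced positive events, a stricter gate is the first bet. If it was empty, cutting away the viscera is worth a go. Judge either attempt by whether elastase declines while the accessory-cell marker stays up.

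With the ranking in hand, label the leading genes by tissue and be wary of any run from a single unrelated organ. Next find the known, tissue-restricted markers, whose positions make a fair opening guess at how deep to dig. Bear in mind that a whole-animal denominator hides genes that the target cells share with other tissues, so a low ratio does not show that they lack a transcript.

The deciding test is whole-mount in situ hybridization, which displays the transcript in the intact larva. Amplifying it again from sorted RNA leaves its cellular source unknown.

Taking genes in rank order is reasonable if elastase proves unenriched and no foreign organ dominates. Failing that, distribute the thirty probes over at least the first 150 genes, pass over the pancreatic block, and accept only those that stain accessory cells.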